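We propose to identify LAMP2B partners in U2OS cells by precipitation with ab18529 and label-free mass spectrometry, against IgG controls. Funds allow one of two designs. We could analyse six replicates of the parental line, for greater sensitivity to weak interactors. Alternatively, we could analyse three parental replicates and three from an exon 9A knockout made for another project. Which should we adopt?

The choice depends on whether weak hits are limited by noise or by uncertainty over what was captured. When a bait has a close homologue, some of that homologue may be caught every time, with its associates. Repetition cannot average this away, and only makes the misassigned proteins more significant.

Parental U2OS cells offer LAMP2A as that homologue, with CD63 and Alix among its associates. Six replicates could give you a very confident LAMP2B list containing LAMP2A's partners.

I favour the second design, because ab18529, despite its label, can recover substantial LAMP2A. Cross-reaction is the likely cause, on limited evidence. Before submitting samples, blot the parental eluate with anti-LAMP2A ab18528 to see how mixed it is with your lot, since luminal peptides cannot tell you. Confirm that the knockout lacks LAMP2A while retaining LAMP2B, and that candidates remain in its input. Hits that drop out in the knockout should be reported as LAMP2A-dependent. Carry forward those that stay, and assign them to LAMP2B once they also prove to disappear without it.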